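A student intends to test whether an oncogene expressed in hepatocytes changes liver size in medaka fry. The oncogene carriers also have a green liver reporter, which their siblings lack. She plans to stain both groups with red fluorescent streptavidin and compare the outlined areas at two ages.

**1. Why might one stain give an unfair comparison?**

Streptavidin binds endogenous biotin, so its signal reflects cell contents. Zebrafish livers overexpressing UHRF1-EGFP can become unstainable by day 7 while sibling livers stain, probably through loss of specialised functions.

**2. What should she check in medaka?**

Her carriers may behave similarly. She should stain the groups together and compare both colours with anatomical outlines at each age.

**3. Which outline should she use?**

She should keep streptavidin if it covers every liver. Otherwise, she should trace carriers by reporter and siblings by stain, measuring everyone anatomically if neither colour fits.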